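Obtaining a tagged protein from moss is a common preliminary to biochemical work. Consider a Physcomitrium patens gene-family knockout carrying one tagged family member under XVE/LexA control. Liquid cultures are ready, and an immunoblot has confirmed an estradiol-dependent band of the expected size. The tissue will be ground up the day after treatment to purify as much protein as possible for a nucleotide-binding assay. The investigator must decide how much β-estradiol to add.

A single high dose is appropriate. Closely spaced doses below 1 nM matter when such a line is used to rank developmental processes, because small changes in induction can then produce different plants. This tissue is simply a source of protein, and there is no developmental threshold to locate.

Add β-estradiol to 1 µM, for example by diluting a 10 mM stock 1:10,000, which is 10 µL per 100 mL of culture. Give a small parallel culture the same concentration of solvent. Keep the tissue immersed under normal growth conditions for about 24 hours, then collect it, blot it dry and freeze it. Before purification, compare equal amounts of total protein from the two cultures by immunoblot to confirm induction.

Some lines reach their maximum at much lower concentrations, while others need about 1 µM, so the high dose covers both cases. Overexpression can distort later development, but that has little bearing on tissue harvested the next day. If more protein is needed, scale up the culture.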